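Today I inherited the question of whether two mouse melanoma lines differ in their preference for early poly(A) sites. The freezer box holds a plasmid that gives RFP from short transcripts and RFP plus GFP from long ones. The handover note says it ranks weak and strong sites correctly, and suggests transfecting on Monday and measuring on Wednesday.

Wednesday's answer could be a false match. Transient plasmids can flatten differences between lines even when they rank sites properly, whereas integration can restore the endogenous contrast. I will make three piggyBac pools per line and construct, selecting for about two weeks until free plasmid clears. My proximal-usage score will be median log2(RFP/GFP) in red cells, minus that line's value for a control lacking the early site. Support for this is narrow and may not extend to mouse cells, so I will also check endogenous isoforms by multigene RT-qPCR.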